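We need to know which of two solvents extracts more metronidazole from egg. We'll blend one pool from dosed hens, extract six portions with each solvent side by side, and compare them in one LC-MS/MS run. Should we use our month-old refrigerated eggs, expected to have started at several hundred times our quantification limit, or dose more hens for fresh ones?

Variation between eggs is the obvious concern, but blending a single pool deals with that.

The older eggs have also had a long wait, during which an unstabilised compound can decay and leave a misleadingly low reading. Indeed, a month at 4 °C removes about 60% of metronidazole and 75% of hydroxymetronidazole. Anyone needing the original concentrations should freeze at −20 °C on arrival.

For that loss to mislead you, though, it would have to differ between your groups or leave too little to measure. Both solvents will receive the same material at the same moment, and even a quarter of your starting level would be ample. Whatever has gone cancels out of the comparison.

Use the refrigerated eggs. Blend well, extract the twelve portions together, and compare the two means with your usual calibration.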